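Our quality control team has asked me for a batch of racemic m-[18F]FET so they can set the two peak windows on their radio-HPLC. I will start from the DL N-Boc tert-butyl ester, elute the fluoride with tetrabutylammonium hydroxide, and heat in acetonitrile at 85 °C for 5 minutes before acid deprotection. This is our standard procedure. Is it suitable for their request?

Use your standard hydroxide procedure. The concern with heated labeling of N-Boc tyrosine-type esters arises when someone needs a single enantiomer, because the product partly racemizes. In that case, an N-trityl tert-butyl precursor is the best bet, and tosylate elution roughly halves the loss from a Boc tert-butyl ester.

You are starting with DL material and want both enantiomers in equal amounts. There is no enantiomeric excess to lose, and any interconversion leaves the mixture at 50:50. Make the batch as planned and give it to the quality control team.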